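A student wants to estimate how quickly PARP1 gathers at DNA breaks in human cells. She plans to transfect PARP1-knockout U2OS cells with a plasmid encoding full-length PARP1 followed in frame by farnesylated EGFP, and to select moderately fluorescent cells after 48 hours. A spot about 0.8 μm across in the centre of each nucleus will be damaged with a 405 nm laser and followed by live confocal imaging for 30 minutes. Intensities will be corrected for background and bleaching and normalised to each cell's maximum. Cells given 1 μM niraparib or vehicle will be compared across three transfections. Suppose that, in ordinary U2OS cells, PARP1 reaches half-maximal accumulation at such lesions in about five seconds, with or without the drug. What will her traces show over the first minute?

Her traces will probably show little or no accumulation at the spot, with or without niraparib, and will not give a trustworthy five-second half-time.

A GFP tag and moderate plasmid expression would normally be acceptable, since PARP1 fused to ordinary EGFP still reaches breaks within seconds. Farnesylated EGFP, however, carries a C-terminal lipid anchor designed to hold it on membranes. Because it is fused in frame, it will tether PARP1 too. Fluorescence should lie mainly on the plasma membrane and internal membranes, or at the nuclear envelope if PARP1's localisation signal brings it there. Protein held in those places cannot diffuse freely to a lesion in the centre of the nucleus.

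Any unprocessed or cleaved fusion might give a faint response, but scaling each cell to its own maximum would make that, or mere noise, look substantial. She should reclone with ordinary EGFP and confirm a nucleoplasmic signal before irradiating. She can then expect half-maximal accumulation at about five seconds in both groups.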